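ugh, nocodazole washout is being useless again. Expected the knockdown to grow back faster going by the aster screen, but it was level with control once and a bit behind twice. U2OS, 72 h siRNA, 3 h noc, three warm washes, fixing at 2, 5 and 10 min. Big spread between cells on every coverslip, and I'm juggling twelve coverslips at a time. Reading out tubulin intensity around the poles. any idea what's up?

The knockdown may have no reason to regrow faster. If your screen scored lopsided asters, those can follow loss of a protein that either promotes or restrains assembly, even when low-dose taxol rescues them. That may not hold in every system, so check the direction with a tighter regrowth run.

Washout timing is probably behind the spread. Regrowth starts during the first warm wash, so with twelve coverslips your 2 minute point is poorly defined, and by 5 to 10 minutes the signal may have plateaued.

Do the washes in ice-cold medium, hold the coverslips on ice for 30 minutes, then start each by dropping it into a large volume of 37°C medium in a water bath. Handle one control and knockdown pair at a time, fixing at 0, 30, 60 and 120 seconds in cold methanol. The zero tells you whether leftover microtubules are adding spread. Better still, mix the two populations on one coverslip, with one labelled.

Patchy knockdown is the next suspect, so co-stain for your protein if you can and plot regrowth against its level per cell. Compare only mitotic cells, and subtract local background.

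Intensity around the poles largely reports nucleation, while the aster screen could reflect microtubule length or stability, so measure microtubule length at the early times too.

Three noisy runs don't yet show that the knockdown is slower, but a consistent lag in tight runs would suggest that your protein supports assembly. Follow up with EB3 comet tracking for growth speed, a cold stability assay or, if you can purify the protein, a tubulin polymerisation assay.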